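An electrophysiologist naturally assumes that a near-zero locking score means a neuron ignores rhythmic stimulation. Yet the cell may fire faithfully twice per cycle, at opposite phases that erase each other when averaged.

A mycologist can likewise miss recovery in fungal pellets, because improved roundness and a rougher edge offset each other in the standard shape index. Both numbers blend contrary signals.

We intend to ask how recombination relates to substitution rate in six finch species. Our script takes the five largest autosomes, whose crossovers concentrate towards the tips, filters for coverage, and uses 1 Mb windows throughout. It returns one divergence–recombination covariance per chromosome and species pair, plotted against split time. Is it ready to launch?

The script also blends distinct components, so one could erase another. Tips and centre may oppose each other like the two spike peaks, with rapidly diverging tips making the relationship look positive everywhere.

In great apes, the middle half alone can show the opposite trend, negative and increasingly so with older splits, as purifying selection could produce. Findings elsewhere are mixed, and finches need their own check before launch.

1. Map divergence along each chromosome, looking for tips that lift as splits deepen. If the fast regions lie elsewhere, do not trim the tips.
2. Where tips lift, repeat the covariance plot for the middle half.
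3. Test neighbouring cutoffs for a stable sign, and present interior and full-length results separately.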